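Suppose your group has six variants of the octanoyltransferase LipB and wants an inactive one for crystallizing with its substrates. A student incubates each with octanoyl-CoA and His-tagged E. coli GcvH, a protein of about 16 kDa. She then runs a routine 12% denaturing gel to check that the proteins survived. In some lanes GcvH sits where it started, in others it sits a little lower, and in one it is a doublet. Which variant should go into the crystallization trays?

A hasty reader would call the lower band proteolysis and throw away the very information we need. After all, an octanoyl group adds just 126 Da, so surely the product should move imperceptibly upward. But octanoylated GcvH runs visibly faster than the apo protein on 12% SDS-PAGE. Small acidic proteins bind SDS poorly, and mass is a bad guide to where they go. Exactly why acylation speeds this one up is unproven.

So have her repeat the reactions, stopping samples at two hours directly in SDS loading buffer, at 1× final. She should run them beside apo-GcvH, a no-enzyme control and a wild-type reaction, with one lane of apo protein mixed with wild-type product to show that the pair separates. She should also confirm that product by intact mass.

Now read the lower band as product. A variant that makes it is active, and a doublet means partial conversion. Your candidates for the trays are the variants that leave only the upper band, level with the no-enzyme control.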